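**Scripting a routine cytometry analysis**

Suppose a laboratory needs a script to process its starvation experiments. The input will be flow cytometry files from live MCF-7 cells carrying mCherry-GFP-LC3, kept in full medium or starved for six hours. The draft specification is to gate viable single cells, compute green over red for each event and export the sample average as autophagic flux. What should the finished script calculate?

The script must preserve the individual channels. At this time point, starved MCF-7 cells can lose red fluorescence almost in step with green, and even an event-by-event quotient then erases most of the response.

Because this finding is not uniform across laboratories, begin with a diagnostic run of fed and starved cells, each with and without 0.1 μM bafilomycin A1. Have the script display both channel means and their ratio. A bafilomycin-sensitive red loss that flattens the ratio rules out mCherry as a reference, whether or not degradation accounts for all of it.

For that outcome, the script should accept files from identically treated cells expressing mCherry-GFP without LC3, one serviceable control for nonspecific shifts. It should then compute, from the mean intensities of each colour:

loss = 1 − [(starved LC3 ÷ fed LC3) ÷ (starved no-LC3 ÷ fed no-LC3)]

Values above zero indicate that signal has been lost. Keep the ratio as the main output if the diagnostic run shows stable mCherry. If it shows the shared, bafilomycin-sensitive fall, export GFP loss and mCherry loss as two columns.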